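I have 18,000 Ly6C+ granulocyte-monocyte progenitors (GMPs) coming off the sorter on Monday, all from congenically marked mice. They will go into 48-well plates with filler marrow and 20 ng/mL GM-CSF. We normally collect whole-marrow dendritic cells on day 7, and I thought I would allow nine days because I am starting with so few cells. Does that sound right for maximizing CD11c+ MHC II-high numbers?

Allow three weeks. Although these progenitors are committed, their dendritic cell output peaks beyond the second week, when the cells are mostly CD32b-positive. It is monocyte-dendritic cell progenitors that peak by about day 7. The lag appears intrinsic, so heavier seeding or more GM-CSF is unlikely to shorten it. Give half-medium changes with GM-CSF every three to four days and aim for days 16–21. Only one laboratory's experience supports that window, so check absolute donor dendritic cell numbers in replicate wells on days 7, 14, 17 and 21.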